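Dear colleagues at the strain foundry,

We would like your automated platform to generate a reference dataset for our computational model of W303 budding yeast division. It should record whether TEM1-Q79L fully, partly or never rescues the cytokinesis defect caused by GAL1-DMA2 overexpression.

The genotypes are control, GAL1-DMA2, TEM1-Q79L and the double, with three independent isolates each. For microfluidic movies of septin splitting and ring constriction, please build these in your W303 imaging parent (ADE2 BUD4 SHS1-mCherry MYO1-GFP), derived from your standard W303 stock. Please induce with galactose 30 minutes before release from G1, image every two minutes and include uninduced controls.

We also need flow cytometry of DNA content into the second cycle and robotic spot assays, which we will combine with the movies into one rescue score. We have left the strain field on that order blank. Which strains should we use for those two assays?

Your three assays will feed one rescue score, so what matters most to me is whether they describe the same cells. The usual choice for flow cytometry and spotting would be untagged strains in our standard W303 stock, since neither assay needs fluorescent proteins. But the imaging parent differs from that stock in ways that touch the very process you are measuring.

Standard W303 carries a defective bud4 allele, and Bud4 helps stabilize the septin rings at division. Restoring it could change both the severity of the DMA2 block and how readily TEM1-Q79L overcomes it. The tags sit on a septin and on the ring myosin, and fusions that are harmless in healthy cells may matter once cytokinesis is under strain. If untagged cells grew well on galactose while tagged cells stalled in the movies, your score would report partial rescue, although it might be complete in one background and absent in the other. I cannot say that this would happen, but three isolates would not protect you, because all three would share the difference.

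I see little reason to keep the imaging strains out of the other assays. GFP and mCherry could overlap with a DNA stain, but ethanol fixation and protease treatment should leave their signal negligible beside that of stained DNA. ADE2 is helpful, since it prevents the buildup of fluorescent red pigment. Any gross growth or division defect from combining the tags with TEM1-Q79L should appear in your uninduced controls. That makes the three assays comparable, but does it make them representative of the W303 you are modelling? If rescue can differ enough between backgrounds to spoil a merged score, it can also differ enough to make a score from the repaired strain misleading. Cells with intact Bud4 might constrict their rings yet fail to finish dividing, while cells with the native allele divide successfully. Only measuring both would reveal that, and cytometry and spotting are easy to extend on our platform.

I would fill the field with two sets for both assays, namely the twelve BUD4 imaging isolates and twelve otherwise matched isolates covering the same four genotypes with native bud4. Sharing the tags and ADE2 keeps them from confounding the comparison. Confirm that GAL1-DMA2 alone causes the defect in each set before scoring its suppression. Then report completed division and growth separately for each allele, and interpret the movies alongside the repaired set only.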